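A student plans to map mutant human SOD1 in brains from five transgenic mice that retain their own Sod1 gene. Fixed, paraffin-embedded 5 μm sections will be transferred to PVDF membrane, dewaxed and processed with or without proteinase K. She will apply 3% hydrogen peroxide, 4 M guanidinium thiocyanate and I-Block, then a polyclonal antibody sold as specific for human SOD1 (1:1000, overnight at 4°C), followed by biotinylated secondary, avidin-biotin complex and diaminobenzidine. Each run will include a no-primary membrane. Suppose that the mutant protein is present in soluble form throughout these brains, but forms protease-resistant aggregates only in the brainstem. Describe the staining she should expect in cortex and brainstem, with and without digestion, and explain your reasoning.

Without digestion, both cortex and brainstem should stain diffusely brown, perhaps with darker brainstem deposits. After proteinase K, cortex should be essentially blank, while brainstem retains granular staining.

The antibody detects soluble and aggregated protein, but digestion removes the soluble pool. Guanidinium then exposes epitopes in the surviving aggregates.

A polyclonal antibody could also recognise mouse SOD1, which the no-primary membrane would not reveal. However, that would only add signal to undigested regions already positive for human protein, and soluble mouse SOD1 would be digested too. The predicted pattern is therefore unchanged. The no-primary membrane should remain nearly colourless.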